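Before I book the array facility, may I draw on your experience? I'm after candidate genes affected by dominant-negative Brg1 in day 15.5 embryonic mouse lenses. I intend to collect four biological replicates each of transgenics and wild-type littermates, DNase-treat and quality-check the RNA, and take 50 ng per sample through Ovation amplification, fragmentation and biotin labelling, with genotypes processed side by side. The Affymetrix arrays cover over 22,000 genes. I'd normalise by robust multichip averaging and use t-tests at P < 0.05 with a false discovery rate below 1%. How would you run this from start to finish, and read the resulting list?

On its face, your list will show transcripts that differ between genotypes. Could amplification invent those differences? It favours some sequences, but 50 ng is ample, and side-by-side processing means both groups share that bias. Chance alone could give roughly 1,100 hits at P < 0.05, but your false discovery threshold holds expected false calls to about one per hundred listed.

So I'd dissect cleanly, balance litters and hybridisation batches, check array quality, normalise all eight together, test, rank by fold change, and confirm favourites by RT-qPCR. Four replicates will miss subtle changes, but the first reading holds: you'll have credible candidates affected, directly or indirectly, by dominant-negative Brg1.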